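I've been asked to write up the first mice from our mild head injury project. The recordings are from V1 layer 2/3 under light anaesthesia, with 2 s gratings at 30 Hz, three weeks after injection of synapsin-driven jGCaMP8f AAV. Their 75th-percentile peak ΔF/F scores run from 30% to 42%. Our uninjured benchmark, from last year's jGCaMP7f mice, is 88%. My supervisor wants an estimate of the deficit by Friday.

A quick comparison would announce a 60% deficit that the indicator alone could explain. With this stimulus and frame rate, jGCaMP8f peaks are about 0.4 times those of jGCaMP7f. That makes my healthy expectation 88% × 0.4, or about 35%, right among these mice.

Its larger single-spike response is no guide here. Even jGCaMP8m gives only about 0.85 times the old grating peak, while jGCaMP8s gives about 1.9 times. Sampling every 33 ms misses short-lived peaks, and rapid decay probably reduces accumulation over a spike train.

First I'll confirm that both datasets use 0.7 neuropil subtraction, a 0.7 s prestimulus baseline, five trials and preferred-stimulus peaks. I'll select cells in both by ANOVA at P < 0.01 and remove any ΔF/F floor.

I can't declare these animals normal either, since the ratio is thinly supported and supplies no limits. I need per-mouse scores from sham animals expressing jGCaMP8f, imaged identically. Friday's report will say that these amplitudes don't yet show a deficit, and will request those shams.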